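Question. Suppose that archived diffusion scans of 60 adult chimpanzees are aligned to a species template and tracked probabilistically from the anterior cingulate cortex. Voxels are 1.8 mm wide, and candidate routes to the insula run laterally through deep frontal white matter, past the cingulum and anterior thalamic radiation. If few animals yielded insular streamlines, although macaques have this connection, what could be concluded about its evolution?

Model answer. The evidence would be an absence, reported by a method that favours the strongest signal at each step. Wherever a small component shares a measurement with a large one, such a method can lose it in individual after individual.

Here the large components are the front-to-back bundles, which could carry sideways streamlines off course and make an intact connection look lost in evolution. This happens in human tractography. In chimpanzees it is a suspicion, so no loss can yet be inferred.

Check whether orientation distributions along the route point mainly anterior–posteriorly. If so, try the human correction. Sample the aligned distributions along a few hundred shared directions. Within the crossing white matter, divide each amplitude by its standard deviation across animals for that voxel and direction, which favours weak but consistent orientations. Track again with unchanged settings. If masking is responsible, routes resembling macaque tracer anatomy should emerge, with gains concentrated in the insula and ventrolateral prefrontal cortex. Report both versions, since the correction is unvalidated in this species and with multi-tissue deconvolution.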